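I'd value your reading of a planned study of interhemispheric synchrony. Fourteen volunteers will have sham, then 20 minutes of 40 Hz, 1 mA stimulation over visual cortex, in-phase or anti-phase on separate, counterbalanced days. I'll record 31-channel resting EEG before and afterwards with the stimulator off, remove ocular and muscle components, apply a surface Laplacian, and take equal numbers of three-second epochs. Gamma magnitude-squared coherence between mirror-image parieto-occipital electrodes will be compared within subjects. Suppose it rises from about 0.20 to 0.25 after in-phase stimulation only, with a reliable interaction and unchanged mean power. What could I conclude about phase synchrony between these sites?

I start with what coherence responds to, which is the consistency of the phase difference across epochs, weighted by amplitude. Could it rise with phase consistency unchanged? It could if the two sites' amplitudes began fluctuating together, which unchanged mean power would not reveal. Going from 0.20 to 0.25 is about a 12% rise in unsquared coherence. With ordinary noise-like amplitude variation, I roughly estimate that the amplitude correlation would need to rise by 0.4 to do that alone. That would be a large change for resting gamma. A few strong shared bursts could do it more easily, but removing ocular and muscle components takes out their likeliest sources.

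Next I consider a common signal reaching both electrodes. The Laplacian removes the reference and much of the volume conduction, although neighbouring electrodes near the midline can still share some. That residue could raise the baseline, but to explain the effect it would have to grow only after in-phase stimulation, without changing power. This seems unlikely. The stimulator is off, and equal epoch counts keep the estimator's bias matched. Without a real effect, I would expect similar changes on both days and no interaction.

I would conclude that in-phase stimulation most likely left a modest increase in gamma phase consistency between these sites. Calculating the phase-locking value on the same epochs would confirm this without amplitude weighting, and I expect it to agree. The result would not by itself show that the phase lag is zero or that the regions communicate directly.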